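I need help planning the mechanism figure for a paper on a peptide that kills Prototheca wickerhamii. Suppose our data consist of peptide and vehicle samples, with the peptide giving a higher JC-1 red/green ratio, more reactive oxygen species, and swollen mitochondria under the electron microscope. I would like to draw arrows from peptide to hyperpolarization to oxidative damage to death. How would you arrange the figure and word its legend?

Leave out the hyperpolarization box for now. It rests entirely on JC-1, and your samples include no depolarizing control. In one strain of this species, under one protocol, CCCP can raise the red/green ratio even though it should collapse the potential. Your first arrow could therefore be backwards. The oxidant assay and micrographs support injury, but they neither validate the dye nor give the direction.

To settle that box, repeat the peptide experiment with vehicle and CCCP in every run, starting with 5, 20 and 50 µM. Add dye-free samples, view the two channels separately, and check membrane integrity. If CCCP clearly lowers the ratio, and peptide-treated cells are intact with no fluorescence from the peptide, you can label the rise hyperpolarization. If CCCP gives a rise or no change, don't substitute "depolarization," since the dye may not be measuring potential.

With the data you describe, show the oxidative and structural injury as observations, and use this legend: "The peptide increased the JC-1 red/green ratio. No uncoupler control was included, so this indicates at most a possible mitochondrial perturbation of unknown direction."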